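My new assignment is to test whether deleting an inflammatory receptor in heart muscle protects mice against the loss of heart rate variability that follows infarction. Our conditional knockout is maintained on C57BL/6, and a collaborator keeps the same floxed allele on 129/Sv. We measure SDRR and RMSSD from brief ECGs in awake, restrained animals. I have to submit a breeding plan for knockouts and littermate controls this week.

I should cross the two lines and use F1 knockouts and littermates, provided a pilot confirms high variability on our rig. Staying on C57BL/6 would be quicker, but those mice have so little variability under restraint that infarction hardly reduces it. If my controls lose nothing, I cannot show protection. F1 animals should start some three to four times higher, leaving room for a fall of about 60–80%.

That expectation rests on one laboratory's work without sham controls, and others report mixed outcomes. I'll therefore take ten-minute ECGs from the first adult F1s and a few of our C57BL/6, all acclimatised identically. I want to see a severalfold difference before any surgery. The spread will set my group sizes, assuming a smaller effect than I hope for.

Mortality drives the breeding numbers. About half of infarcted hybrids will die, so each survivor costs roughly two females or 2.5 males of the right genotype. I'll operate at three to six months, include shams of both genotypes, and record on days 3, 7, 14 and 28.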